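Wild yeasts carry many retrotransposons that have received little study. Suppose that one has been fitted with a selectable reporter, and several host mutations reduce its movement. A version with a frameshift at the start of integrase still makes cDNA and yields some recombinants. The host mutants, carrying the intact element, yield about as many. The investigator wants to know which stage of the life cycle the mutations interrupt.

The match cannot yet locate the defect. A frameshift removes integrase protein, whereas a host blocked only at integration retains it, and the protein may promote recombination without catalysis. For Tf1 in fission yeast, expect about two-thirds of normal recombination with inactive integrase and under half with none. Matching the frameshift there means falling roughly a third short.

Those proportions rest on a few alleles of one element, so a new element needs its own reference. Make several active-site substitutions, and confirm that they abolish integration while preserving protein and cDNA. The cDNA check matters because some elements, including Ty1 and Ty3, need integrase to produce it.

Assay all strains together in liquid culture, and express recombinants per viable cell relative to wild type. Average the substitutions to obtain B, set a cutoff slightly lower according to their scatter, and divide each host mutant's value by B. Below the cutoff, suspect an earlier step or recombination itself. Those that pass with normal Gag and integrase levels become candidates for a late defect.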